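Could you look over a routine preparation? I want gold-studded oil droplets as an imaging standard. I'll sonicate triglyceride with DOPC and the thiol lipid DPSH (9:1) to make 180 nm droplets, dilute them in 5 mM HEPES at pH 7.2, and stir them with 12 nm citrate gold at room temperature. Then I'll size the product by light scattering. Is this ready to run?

The step I'd question is the one where two colloids are expected to find each other. A bond forms only on contact, whereas repulsion between like charges reaches several nanometres through dilute buffer. Particles can be turned back long before their reactive groups meet.

DPSH brings an anionic phosphate along with every thiol, so I suspect your droplets will be negative, as citrate gold is. Your standard would then be mostly bare droplets among loose particles.

That is what happens with DOPC/DPSH liposomes: thiols aren't enough to attach citrate gold until the surface is made positive. For an emulsion it needs checking, so measure the droplets' zeta potential in your HEPES before using any gold. If it is negative, replace some DOPC with the cationic lipid DOTAP. The liposome recipe, 65:25:10 DOPC:DOTAP:DPSH by mass, is a sensible first attempt. Confirm a positive reading, add the droplets to stirring gold, and allow two hours. Try several ratios, and keep the highest loading that gives a larger average size than bare droplets without a separate gold or aggregate peak.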